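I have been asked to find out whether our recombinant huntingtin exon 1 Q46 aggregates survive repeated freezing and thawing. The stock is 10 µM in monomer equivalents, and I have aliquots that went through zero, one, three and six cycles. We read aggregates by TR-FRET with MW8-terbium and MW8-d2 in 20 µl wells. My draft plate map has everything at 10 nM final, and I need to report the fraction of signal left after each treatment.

At 10 nM, even the unfrozen aliquot would probably read as blank. Diluting that far feels like protection against antigen excess, but MW8/MW8 TR-FRET only starts detecting these aggregates around 40 nM and spans about two log units. Picomolar sensitivity belongs to the washed electrochemiluminescence format.

I will redraw the map at 500 nM, so that a sample retaining a third of its signal is still about four times above the limit. That means resuspending each aliquot, diluting it tenfold in buffer with albumin and Tween-20, and combining 10 µl with 10 µl of antibody mix. The 6 µl recipe uses 1 ng donor and 10 ng acceptor, so my wells need 3.3 ng and 33 ng. After an hour at room temperature, I will read at 665 and 615 nm.

The limit rests on little evidence and could differ on our reader. I will therefore first titrate unfrozen stock twofold from 2.5 µM to about 20 nM and confirm that 500 nM sits in the proportional region.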